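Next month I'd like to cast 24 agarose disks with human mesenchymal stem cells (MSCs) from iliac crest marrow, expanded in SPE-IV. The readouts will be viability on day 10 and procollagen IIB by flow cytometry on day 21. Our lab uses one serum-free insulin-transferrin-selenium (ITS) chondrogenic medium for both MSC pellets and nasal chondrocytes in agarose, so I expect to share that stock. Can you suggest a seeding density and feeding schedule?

Neither existing use of your stock involves MSCs dispersed in agarose, and that is the combination in which it fails. It differentiates SPE-IV-expanded marrow MSCs as pellets, and chondrocytes seem to survive on it in agarose, but it will not keep your embedded MSCs alive. Including 5% SPE-IV from casting onward gives good day-10 viability and still lets them differentiate.

Seed first-passage cells at 9 million/mL in 2% low-melting agarose. Twenty-four 100 µL disks take 21.6 million cells before pipetting losses.

Feed with high-glucose DMEM plus 5% SPE-IV, 1% ITS, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Change it on each of the first three days, then at intervals of two to four days.

For cytometry, gate on live cells, since roughly half of those released on day 21 will be dead. Either digestion or late death could account for that, so take survival readings from undigested disks. Make up your own supplemented bottle and use it for all three weeks.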